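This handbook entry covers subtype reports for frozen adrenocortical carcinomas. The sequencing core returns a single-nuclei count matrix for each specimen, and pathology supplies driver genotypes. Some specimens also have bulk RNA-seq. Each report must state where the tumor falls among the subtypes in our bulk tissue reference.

Most people would first total every nucleus to mimic whole tissue. Recovered nuclei can misrepresent the tissue's RNA mixture, however, and normal cells can draw a carcinoma toward the wrong subtype.

1. **Sum raw counts from neoplastic nuclei only.** Use inferred copy number alongside markers, because normal cortex shares tumor markers. Avoid patient integration, which can hide genotype effects.
2. Build an all-nuclei total too, and record the neoplastic fraction, to help explain disagreements.
3. Quantile-normalize to the reference's log distribution so that scales match.
4. Remove platform bias by subtracting each gene's mean(observed − expected) across genotyped specimens. Expectations come from a batch-and-genotype fit to the reference, excluding ungenotyped and mostly normal samples.
5. Match the reference's variable genes and centering so that coordinates are comparable. Fill missing genes with the mean of about 15 cosine-nearest bulk profiles.
6. Project into the fixed embedding and report the neoplastic profile's neighboring subtype. Withhold calls that change when sparse nuclei are resampled.
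7. Test both constructions against matched bulk, because other groups' findings are inconsistent.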